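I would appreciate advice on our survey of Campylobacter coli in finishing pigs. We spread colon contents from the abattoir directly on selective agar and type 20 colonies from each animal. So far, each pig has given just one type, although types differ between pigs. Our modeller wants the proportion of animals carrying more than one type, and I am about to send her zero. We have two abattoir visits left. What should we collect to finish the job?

Don't send zero yet. Matching picks describe only the colonies you could pick, and an equally abundant type may be growing elsewhere on that agar.

At both visits, freeze some mixed contents from each pig and plate another portion. After picking, sweep the entire plate. Deeply sequence a variable marker, such as porA, from contents and sweep, using primers checked against C. coli. Estimate mixed carriage from the filtered direct reads and culturability from the sweeps. This concern rests on limited chicken evidence, so compare both with your picks to gauge it in pigs.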